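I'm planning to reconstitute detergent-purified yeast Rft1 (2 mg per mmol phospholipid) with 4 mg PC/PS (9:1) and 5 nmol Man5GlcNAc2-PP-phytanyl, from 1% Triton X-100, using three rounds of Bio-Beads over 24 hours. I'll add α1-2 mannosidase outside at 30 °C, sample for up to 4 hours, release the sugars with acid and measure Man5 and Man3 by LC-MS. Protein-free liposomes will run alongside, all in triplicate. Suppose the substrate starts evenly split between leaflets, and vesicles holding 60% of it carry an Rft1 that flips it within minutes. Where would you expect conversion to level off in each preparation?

The mannosidase can only reach outward-facing sugars, and a large glycan on a charged pyrophosphate won't cross a bare bilayer appreciably in four hours. In protein-free liposomes, then, only the outer half gets trimmed to Man3.

In the Rft1 preparation, vesicles with an active flippase keep bringing inner substrate to the outside, where trimming is irreversible, so essentially all of their 60% is converted. The remaining 40% sits in vesicles that behave like the controls and contributes another 20%.

Might adding the protein and its detergent simply make the vesicles leaky or scramble the substrate? You have about 5 µmol of lipid and so roughly 10 µg of Rft1, or about one protein per 30,000 lipids. That's only a few copies per vesicle, far too sparse to disrupt the bilayer generally. The detergent accompanying so little protein should be minor beside the 1% Triton that both preparations start with, and both get the same thorough Bio-Bead treatment. Admitting an enzyme would take a hole several nanometres wide, and moving this headgroup would also need a substantial defect. I wouldn't expect either here.

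With flipping complete in minutes, the mannosidase will probably set the pace. Conversion should level off at about 50% in the protein-free liposomes and about 80% with Rft1.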